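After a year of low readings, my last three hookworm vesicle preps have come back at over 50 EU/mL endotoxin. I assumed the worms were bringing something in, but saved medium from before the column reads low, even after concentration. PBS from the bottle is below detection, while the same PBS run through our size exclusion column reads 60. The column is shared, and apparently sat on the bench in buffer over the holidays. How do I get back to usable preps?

The column is almost certainly the source, since clean PBS picks up enough endotoxin there to explain your readings. Bacteria probably grew in it over the holidays. I would replace it and keep the new one for your preps alone.

1. Replace the tubing, reservoir and opened buffers too. Use certified endotoxin-free PBS and plastics, because autoclaving and sterile filtration won't reliably remove endotoxin.
2. If you must rescue the column, clean it with 0.5 M NaOH for an hour or more, within the manufacturer's limits. Rinse with at least three to five column volumes of PBS, until the outlet pH matches the buffer.
3. With either column, run a PBS mock prep, pooling and concentrating the usual fractions. Aim for your historical baseline, ideally below 0.1 EU/mL, with 50 to 200% spike recovery.
4. Retest a cleaned column after it has stood overnight in PBS, and discard it if endotoxin rebounds. Otherwise, check that vesicles still elute in the expected fractions.
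5. Store it in 20% ethanol or the recommended preservative, and save a blank before every run.

Keep the three affected preps out of cell and animal work, as endotoxin associates with vesicles and removal methods tend to lose or damage them. Your saved medium, if stored frozen, is the quickest route to a usable prep. Tell the column's other users, too.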